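This method is for primer extension or dideoxy sequencing across the malononitrile adduct of 5-formylcytosine (MfC) with Thermo Sequenase at pH 7.0. MfC is known for reading as T, which makes extra dATP tempting. However, the enzyme inserts both A and G opposite the adduct, and inserting A makes it pause. Some strands stop around MfC even without a terminator, leaving bands that can be mistaken for sequencing signals.

G competes better with A as the pH falls from 9.5 to 7.0, and shifting the nucleotide mix towards G reduces the pausing. Why an inserted A stalls the enzyme is unclear.

Use final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP, and expect some stall bands to remain. One way to run the reaction is to incubate 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL at 60 °C for two hours.

For sequencing, one workable set of terminators is 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, each in its own tube. MfC gives some ddGTP termination and could be misread as C, so identify it with a fifth reaction containing 112.5 µM 3,7-dideaza-ddATP. Keep the pH at 7.0, where protonation makes this analogue discriminate against T while still pairing with MfC, and lower its concentration if bands appear at template T. Always run a terminator-free lane, and call MfC only where the analogue's band clearly exceeds that background.

The G-rich mix works on synthetic templates of about 50 nucleotides with one or two nonadjacent adducts. For longer templates, genomic DNA, other polymerases or another pH, start with it as a cheap precaution, but check before committing valuable samples. Extend an MfC template and an unmodified copy without terminators, comparing this mix with 75 µM of each dNTP, and keep it if the MfC-specific stall shrinks relative to full-length product. If strong pausing persists, confirm by mass spectrometry that the stalled product carries an inserted A before trying a lower dATP:dGTP ratio.

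Keep your usual mix when it gives no MfC-specific stall, or in C-to-T conversion assays, where A insertion is the signal. Otherwise, default to 37.5 µM dATP and 150 µM dGTP for reading through MfC, with a terminator-free lane alongside.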